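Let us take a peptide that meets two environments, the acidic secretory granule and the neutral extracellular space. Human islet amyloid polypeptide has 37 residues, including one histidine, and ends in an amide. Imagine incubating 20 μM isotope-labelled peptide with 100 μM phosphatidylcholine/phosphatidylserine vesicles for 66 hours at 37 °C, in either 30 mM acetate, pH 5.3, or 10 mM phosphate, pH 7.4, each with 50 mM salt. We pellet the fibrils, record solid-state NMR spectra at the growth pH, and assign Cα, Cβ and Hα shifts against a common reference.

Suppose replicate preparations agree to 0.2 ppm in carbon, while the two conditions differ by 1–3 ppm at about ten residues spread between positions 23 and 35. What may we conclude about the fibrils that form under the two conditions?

We may conclude that the two conditions produce structurally different fibrils, with different backbone conformations in the 23–35 region. The changes are five to fifteen times the replicate variation, and Cα and Cβ shifts chiefly report backbone geometry.

Might we simply be seeing one fold in two protonation states? That would require titrating groups near the affected residues. With no acidic side chains and an amidated C-terminus, only His18 and the N-terminal amine titrate appreciably in this range. Their direct effects are local and could not plausibly move carbon shifts by 1–3 ppm at ten residues across 23–35. We are therefore looking at distinct fibril polymorphs.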